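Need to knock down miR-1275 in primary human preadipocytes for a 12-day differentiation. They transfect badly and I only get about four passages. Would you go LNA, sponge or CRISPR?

I'd go with an LNA inhibitor with a phosphorothioate backbone, added directly to the medium. Unassisted uptake avoids transfection and uses none of your passages on selection.

Pilot 0.1, 0.5 and 1 µM, going higher if needed and tolerated. Start two or three days before induction and replenish at every medium change. Include a matched negative control oligo and untreated cells, since the chemistry itself can affect differentiation, and aim for three donors. Judge knockdown by target derepression or a reporter, because LNA carried into the RNA prep can interfere with microRNA qPCR. Before ordering, check that miR-1275 is convincingly expressed across your time course.

If uptake is poor, try electroporating the LNA before plating. After that, I'd use a lentiviral sponge or, preferably, a tough decoy, which gives sustained inhibition and can be cheaper for large experiments. Transduce at the earliest passage and confirm that control-vector cells still differentiate. An inducible version helps if you want to separate early from late effects.

CRISPR comes last because four passages leave no room for cloning. If you need genetic confirmation, electroporate Cas9 ribonucleoprotein with two guides flanking the annotated chromosome 6 hairpin and use the pool, allowing a week or so for existing microRNA to decline. The miR-1275 sequence also matches transcribed ribosomal DNA repeats, which this deletion leaves intact. Whether they supply any mature miR-1275 is disputed, so check by qPCR that its level falls in line with your deletion efficiency.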